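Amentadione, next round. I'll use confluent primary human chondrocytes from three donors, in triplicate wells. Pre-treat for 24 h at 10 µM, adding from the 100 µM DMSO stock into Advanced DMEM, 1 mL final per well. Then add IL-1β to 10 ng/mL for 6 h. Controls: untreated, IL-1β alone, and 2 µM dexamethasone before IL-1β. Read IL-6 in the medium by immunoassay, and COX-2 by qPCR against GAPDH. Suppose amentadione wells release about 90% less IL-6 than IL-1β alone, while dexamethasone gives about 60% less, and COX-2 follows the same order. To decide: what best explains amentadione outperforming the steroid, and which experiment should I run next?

A compound added from a DMSO stock brings its solvent along at the same dilution. Going from 100 µM to 10 µM is only tenfold, so each 1 mL well receives 100 µL of stock. That is 10% DMSO, about a hundred times the usual 0.1%, for 24 h before IL-1β is even added. None of the listed controls matches this exposure.

Could the cells simply be too damaged to respond? At this concentration and duration, that is likely. DMSO at 10% disturbs membranes, imposes a large osmotic load and should injure or kill many of the chondrocytes. It can also dampen inflammatory signalling in the survivors. Both effects lower IL-6, and together they could easily account for a 90% drop.

The COX-2 result does not rescue the interpretation. Normalising to GAPDH corrects roughly for lost cells, but injured cells can still fail to induce COX-2. Agreement across three donors would not help either, since all receive the same solvent dose.

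The best explanation for amentadione beating dexamethasone is therefore DMSO toxicity and suppression. Amentadione may have activity of its own, but these wells cannot reveal it.

Next, repeat the experiment with a 10 mM stock, solubility permitting, adding 1 µL per mL for 0.1% DMSO. Match that solvent level in the unstimulated, IL-1β and dexamethasone wells. Test amentadione at roughly 1, 3 and 10 µM, and include 10% DMSO plus IL-1β without drug to see whether solvent alone reproduces the drop. Measure viability in parallel wells at 30 h by live/dead staining and cell counts, and check the raw GAPDH Cts.

If IL-6 and COX-2 still fall against matched vehicle while the cells stay healthy, amentadione has an anti-inflammatory effect worth pursuing. Hold off on mechanism work until then.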